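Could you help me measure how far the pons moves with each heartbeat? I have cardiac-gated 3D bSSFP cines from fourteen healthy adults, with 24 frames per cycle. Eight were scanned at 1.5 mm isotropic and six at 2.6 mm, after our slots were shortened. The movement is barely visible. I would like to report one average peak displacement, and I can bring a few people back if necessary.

Use phase-based optical flow, but base your average on the 1.5 mm scans. Voxels coarser than about 1.8 mm can inflate displacement even when matrix size and physical smoothing match. Motion is inferred from intensity changes, so brightness fluctuations in voxels mixing pons and cerebrospinal fluid may register as movement. That explanation is untested, and the evidence is too qualitative to supply a correction factor.

1. Pad the images to one matrix and apply a six-orientation complex steerable pyramid, obtaining responses R with amplitude A and phase φ.
2. Repeat the cycle five times and keep cardiac harmonics one to four of the phase changes Δφ.
3. Calculate ∇φ = Im(conj(R)∇R)/A², demodulating before differentiation and restoring the carrier analytically.
4. Minimize Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels, and a Gaussian window W, starting at σ = 6 mm.
5. Mask motion above 1.5 voxels and report u in millimetres as apparent displacement.

Rescan the other six at 1.5 mm if possible. Before pooling any coarse data, scan a volunteer twice at each resolution and check whether the resolution difference exceeds scan-rescan variability.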